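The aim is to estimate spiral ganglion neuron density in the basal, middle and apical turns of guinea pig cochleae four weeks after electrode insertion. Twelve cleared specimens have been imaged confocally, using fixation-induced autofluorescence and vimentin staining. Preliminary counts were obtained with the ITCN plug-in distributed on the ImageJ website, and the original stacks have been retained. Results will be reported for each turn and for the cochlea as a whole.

The plug-in's dialog will be inspected before any counts are accepted. This distribution reportedly omits the threshold control and operates at 0.0, yielding around 1.6 detections per manually counted neuron. If the control is absent, counting will be repeated at 0.1 with the version from UC Santa Barbara's Center for Bio-Image Informatics.

Rosenthal's canal will be delineated in about five mid-modiolar sections per region, avoiding electrode shadows, with size settings adapted to 17 µm cells. Density will equal 10,000 × count / area in µm².

Where recounting fails, values obtained at 0.0 will be multiplied by 0.63, for whole-cochlea means only. This factor is provisional, and the excess can vary along the cochlea, so a uniform correction could leave false regional differences. A blinded observer will therefore hand-count a sample of the same areas in every turn. Each turn will be calibrated by its own manual total divided by its automated total, and local factors will take precedence over 0.63. The software's origin, threshold and all adjustments will be documented.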